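Two genes rising together in normalised RNA sequencing data are easily mistaken for partners. Each count has been divided by a library-size factor, and if neither gene grows in proportion to that factor, both carry a trend that can make them correlate. More generally, a corrected value can reflect its reference as much as its subject.

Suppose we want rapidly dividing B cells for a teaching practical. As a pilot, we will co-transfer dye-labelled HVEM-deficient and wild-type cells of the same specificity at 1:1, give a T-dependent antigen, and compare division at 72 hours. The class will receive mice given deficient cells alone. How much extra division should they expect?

The forecast again depends on a reference behaving as assumed.

| Sequencing | Pilot |
|---|---|
| Gene count | Deficient cells' division |
| Library-size factor | Partners' division |
| Spurious co-regulation | Exaggerated mutant gain |

The mechanism differs: HVEM-deficient cells slow their wild-type neighbours, possibly by taking T cell help. Most of the pilot's gap can therefore be wild-type loss, and the class may see little extra division. Sequencing bias can be diagnosed from existing counts, but this needs additional mice.

Add an equally large group receiving littermate and reference wild-type cells, with identical reference preparation, allotypes, ratio, dose and immunization. Plot the highly divided fraction of all four populations. Estimate mutant minus littermate, and separately the difference between their partners, since even a control-corrected gap combines the two. Then compare unmixed transfers before promising the class any gain.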